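When electrospinning ethyl cellulose (EC) from a single needle, people usually feed 0.1–1 mL/h, expecting dripping or wet fibers at much higher rates. Yet EC in aqueous ethanol spins at 150 mL/h without sheath fluid. Expect about 4 g of fiber in 10 minutes, over 100 times the output at 1 mL/h.

As the feed rises toward 10 mL/h, you see an unstable Taylor cone and clogging, and at 30 mL/h the jet can still be intermittent. At 100–150 mL/h, the cone draws back into the needle and its tip widens. At 150 mL/h, the jet runs continuously, and micrographs show fibers without the beads seen at low flow.

The fibers also change from solid to porous, with nearly three times the surface area. They are thicker, about 6 μm rather than 3.5 μm, and somewhat weaker, and their diameters are no more uniform.

Spin downward. At 30 mL/h, this avoids the agglomerated, poreless fibers that horizontal spinning gives. Horizontal spinning does give fibers at 150 mL/h, but micrographs show pores only beginning to form. Why fast feed steadies the jet isn't established, though gravity may help reshape the cone. The pores likely come from evaporation and phase separation.

1. Dissolve EC (9–11 mPa·s grade) at 20% w/w in 8:2 w/w ethanol/water.
2. In a fume hood at about 25 °C and 40% humidity, point a 22 G needle down at a collector 20 cm below, and apply 15 kV.
3. Spin for 10 minutes each at 1, 30 and 150 mL/h, watching the jet. Continue past a poor middle run, but watch for pump stalling at the top rate.
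4. Dry, weigh and inspect the deposits by microscope. Expect to collect about half the polymer fed at 30 mL/h and about 80% at 150 mL/h.

The effect holds for this recipe in short runs. Whether it extends to hours-long runs or to other grades, concentrations, solvents, polymers, needles, voltages or humidities isn't established. Slow feeding is still right when you need thinner, stronger or solid fibers and can accept beads and low output.

If the fast run gives a steady jet and separate, bead-free fibers at roughly 80% yield, try a longer run at that rate. If the deposit is wet or fused, recheck the recipe and try 100 mL/h, and return to slow feeding if that also fails.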